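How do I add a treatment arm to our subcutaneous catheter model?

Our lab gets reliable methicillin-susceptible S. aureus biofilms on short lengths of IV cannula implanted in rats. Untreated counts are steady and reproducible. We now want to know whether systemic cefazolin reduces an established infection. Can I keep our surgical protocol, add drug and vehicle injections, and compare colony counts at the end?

Reusing the intact cannula is the usual approach, but it can hide a real drug effect. With no flow, the interior becomes obstructed by tissue and immune cells, probably limiting antibiotic entry. Sonication later releases those protected organisms, and treated counts resemble controls.

Make 0.5 to 1 cm lengths and **divide them lengthwise before inoculating**. Soak them in serum overnight, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate spares to check attachment. In every rat, **seat the exposed lumen downward against the tissue**, with no pieces overlapping.

Dose once untreated counts on these pieces have stabilized. Take each rat's average log10 CFU, and express efficacy as the vehicle group average minus the cefazolin group average. Animals sampled just before dosing will tell you whether bacteria were killed or merely held back.

The evidence for this modification is modest, and some drugs may enter whole tubes well enough. Try a reference antibiotic first, ideally on both forms. Even a good result won't show that cefazolin clears a closed catheter.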